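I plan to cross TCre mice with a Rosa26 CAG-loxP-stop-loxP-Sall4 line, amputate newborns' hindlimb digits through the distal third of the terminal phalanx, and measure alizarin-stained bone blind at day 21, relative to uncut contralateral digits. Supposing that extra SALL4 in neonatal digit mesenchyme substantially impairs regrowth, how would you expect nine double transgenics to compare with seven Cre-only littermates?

Let's start with what this kind of transgene needs: recombination in the right ancestors and a promoter that stays active in their descendants. TCre acts in early mesoderm, including the lineage that forms hindlimb bone and connective tissue. Could expression have faded by birth? Excision of the stop cassette is permanent, and CAG at Rosa26 then drives Sall4 independently of Brachyury or Cre. To hide a substantial effect, we would need widespread escape, silencing or protein removal, which we have no particular reason to expect. Staining a spare neonatal digit for SALL4 would confirm expression.

Next, the amputation assay relies on a reasonably normal phalanx and nail organ. Lifelong SALL4 expression could alter digit size, but we cut at a proportional level and compare with the same animal's uncut digit, which largely accounts for modest growth differences. Gross malformation would be visible. A distal-third cut also preserves the nail base, so controls should regenerate.

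We therefore expect the seven Cre-only pups to regrow bone approaching their contralateral length, though perhaps slightly short, and the nine double transgenics to have shorter, blunter phalanges with clearly lower cut-to-uncut ratios. The retained stump contributes to both measurements, so the percentage drop in total length will be smaller than the drop in new growth.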